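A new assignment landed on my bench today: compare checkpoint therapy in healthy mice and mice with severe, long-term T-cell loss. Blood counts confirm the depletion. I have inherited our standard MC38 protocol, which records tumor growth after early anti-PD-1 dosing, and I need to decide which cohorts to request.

Our standard early dosing asks too little of the immune system: barely detectable MC38 can respond even with few T cells left. My first request will therefore cover both hosts at several tumor sizes, 100–200 mm³ among them, on anti-PD-1 alone or isotype. Other groups' conflicting experience with established tumors means I must see for myself. Where even healthy mice stop responding, my fallback is chemoradiotherapy for everyone before antibody. That can rescue the benefit in healthy hosts only, though it is sparsely replicated and I should confirm it before scaling up.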